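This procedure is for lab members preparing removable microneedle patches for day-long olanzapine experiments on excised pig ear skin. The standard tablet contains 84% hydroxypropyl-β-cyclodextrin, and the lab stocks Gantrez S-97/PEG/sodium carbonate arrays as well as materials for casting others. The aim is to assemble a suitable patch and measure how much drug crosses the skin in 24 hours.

1. Leave the stock Gantrez arrays on the shelf. Although sound when dry and under glucose, they lose tips in the skin after a day under our tablet.
2. Cast arrays from water containing 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid by weight. Dry them and bake at 130 °C for three hours. This crosslinked gel comes out complete with no sacrifice in delivery.
3. Keep the standard tablet, because a glucose version delivers no detectable olanzapine.
4. Give any unproven combination a full-length wear test in skin over 37 °C buffer, since dry testing misses this failure. Allow about five arrays for the real reservoir and five for glucose controls.
5. Pull all arrays off alike, so that handling does not bias the comparison. Tally missing tips and fragments in the skin under a microscope.
6. Change the gel and repeat if tips detach. When controls break too, also check cure, swelling and technique. Approve the combination only when the reservoir dissolves and no needle is broken.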